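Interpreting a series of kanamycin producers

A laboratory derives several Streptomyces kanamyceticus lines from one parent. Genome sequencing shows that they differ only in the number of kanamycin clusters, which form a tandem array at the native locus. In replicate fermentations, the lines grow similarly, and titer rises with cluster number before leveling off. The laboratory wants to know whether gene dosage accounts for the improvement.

Begin by asking where the additional copies lie. When a cluster is integrated far from its original position, the strain acquires both another copy and a new context for that copy. The move alone may reproduce the entire gain or contribute nothing. The evidence is narrow and laboratories have obtained different outcomes, so anyone using that design should check their own producer by deleting the native cluster and testing a single copy at the integration site.

In this series, every copy lies at the native locus. The chromosomal neighborhood is largely preserved, and there is no new site to test. The ordinary dosage analysis is therefore appropriate.

Measure copy number in the cultures actually fermented, since tandem arrays can shrink. Plot titer against that number, including the parent and all replicates rather than only the best flasks. Estimate the increase and its uncertainty over the rising part of the curve. The laboratory can attribute this rise to dosage, while noting that the plateau suggests another limit, such as precursor supply.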